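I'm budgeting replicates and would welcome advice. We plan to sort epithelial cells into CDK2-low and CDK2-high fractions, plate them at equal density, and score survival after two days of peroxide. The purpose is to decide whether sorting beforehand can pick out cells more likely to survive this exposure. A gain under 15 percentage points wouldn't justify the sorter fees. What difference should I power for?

Each fraction yields one average, and averages can hide a strong effect in a subset. Whole-cell assays, for instance, miss the regulator DLC1 shutting down Rho signalling at just the bottom membrane. Your CDK2-high fraction may well become mixed too, as stressed cells enter quiescence and survive better. That would mislead someone asking whether quiescence protects.

But you are asking what a sort can predict. Cells that convert later still come out of the CDK2-high tube, and their survival rightly counts towards its performance. If they narrow the gap, sorting really is less useful.

So power for your 15 points between the two original fractions. Estimate the variability of that difference in a pilot, treat each independent sort as one replicate, and use a paired comparison with a confidence interval.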